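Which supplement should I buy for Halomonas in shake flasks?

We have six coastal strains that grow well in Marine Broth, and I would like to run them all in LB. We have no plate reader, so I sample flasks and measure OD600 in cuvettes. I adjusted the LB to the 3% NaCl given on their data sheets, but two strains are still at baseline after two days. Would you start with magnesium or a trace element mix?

Try more NaCl before buying either. Your 3% figure belongs to the medium it was determined in, and Halomonas often needs more in LB. About three quarters of low-salt strains that fail at their listed level can be expected to grow at 8% with nothing else added. The reason is unknown, although leaving out Marine Broth's other salts lowers total salinity and may play a part.

Here is how I would set up your flasks.

1. Make your main medium with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. Miller premix already supplies 10 g, so add 70 g.
2. Make a fallback with 20 g total NaCl per litre, because some strains prefer less.
3. Set the shaker to 28 °C or 37 °C, whichever is closer to the strain's recommended or isolation temperature.
4. Grow starters in the LB you are testing, plus one in Marine Broth to check viability. Give frozen stocks 14 days before calling them negative.
5. Inoculate replicate flasks at OD600 0.05. Zero the instrument with the matching sterile medium at each salt level, and use that medium to dilute dense samples. Continue to stationary phase, usually two to six days.
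6. Fit ln(OD600) against time across at least two hours of exponential growth. The slope is your rate. Pick a salt level for each strain using both rate and peak OD600, without relying on what its 16S relatives do.
7. Passage rescued strains once more in the same medium, and write down both base and NaCl level.

Anything negative at 2%, 3% and 8% stays in Marine Broth. Magnesium or an intermediate salt level might also work, but claim a magnesium requirement only if adding it restores growth. This advice rests mostly on microplate readings, so let your own flask curves decide.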